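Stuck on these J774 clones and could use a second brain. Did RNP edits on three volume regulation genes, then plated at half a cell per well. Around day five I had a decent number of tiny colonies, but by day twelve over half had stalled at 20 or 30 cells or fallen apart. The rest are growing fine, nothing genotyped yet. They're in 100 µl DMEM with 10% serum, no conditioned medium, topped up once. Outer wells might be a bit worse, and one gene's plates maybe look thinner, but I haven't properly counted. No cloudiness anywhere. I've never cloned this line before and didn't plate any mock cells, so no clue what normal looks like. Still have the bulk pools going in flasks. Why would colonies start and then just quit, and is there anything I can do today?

My best bet is that the medium is letting them down, since sparse J774s get little support from neighbours and 100 µl concentrates noticeably over twelve days. In order, I'd consider:

1. The medium is stale or evaporating. Compare edge and centre volumes, then gently replace half today and bring wells to 200 µl, aiming for 20% serum and 30 to 50% conditioned medium. Take that from a healthy, subconfluent flask and filter it at 0.22 µm so no cells carry over. Fill empty wells with PBS.
2. This is ordinary cloning loss. Some founders only manage a few divisions, so similar losses across all three genes would fit, and the fix is more plates.
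3. One knockout is costing fitness. Count growing and stalled wells by gene and position. Edge losses suggest evaporation, while one gene doing worse in central wells implicates the edit. Sequence that pool now and in two weeks, and if frameshifts fade, use freshly edited pools or inducible knockdown. If that gene happens to be Wnk1, which restrains the NLRP3 inflammasome, nulls may be dying by pyroptosis, so try knocking out ASC first if your assay allows.

Freeze the bulk pools today and genotype the growers when they're ready, as you may already have enough. Keep feeding the slow ones, which could include your knockouts, though disintegrated colonies won't return.

If you need to replate, use conditioned medium from the start, fill the outer wells with PBS, and include a mock plate to see what normal looks like.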